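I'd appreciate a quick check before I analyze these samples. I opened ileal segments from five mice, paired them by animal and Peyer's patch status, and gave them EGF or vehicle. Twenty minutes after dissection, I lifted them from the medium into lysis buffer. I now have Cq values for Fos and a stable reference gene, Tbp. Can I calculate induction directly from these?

Cq values like yours come from whatever remained attached when the segment was lifted. After overnight culture, that can exclude many villi, which fall into the medium and need their own extraction. Your segments were lysed after twenty minutes, so the villi should still have been on the tissue and are represented in your RNA.

Go ahead with the standard analysis. Subtract the Tbp Cq from the Fos Cq, calculate 2^−(EGF ΔCq − vehicle ΔCq) for each pair, and test the paired ΔCq values with the five mice as replicates.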